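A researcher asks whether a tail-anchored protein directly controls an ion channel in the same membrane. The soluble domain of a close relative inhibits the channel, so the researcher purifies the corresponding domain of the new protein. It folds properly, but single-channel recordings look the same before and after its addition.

Why is regulation still possible? Relatives can differ in which deletions they tolerate. On the little evidence available, purified Bcl-xL requires its anchor to inhibit IP3R1, yet Bcl-2 manages without one.

Which experiment addresses this? Record with full-length and shortened protein side by side. Check the complete protein's mass first, since production can remove its tail.

How should activity be established beforehand? Use a separate membrane assay, such as blocking Bax-mediated liposome leakage for Bcl-xL. A fragment can be folded, even more stable, and ineffective at doses where the whole protein works.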